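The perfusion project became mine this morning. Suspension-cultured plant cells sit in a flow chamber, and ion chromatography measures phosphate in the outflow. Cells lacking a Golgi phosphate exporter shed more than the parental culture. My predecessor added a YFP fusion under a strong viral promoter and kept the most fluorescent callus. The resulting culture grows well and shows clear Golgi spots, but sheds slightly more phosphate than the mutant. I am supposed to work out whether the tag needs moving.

Before touching the tag, I need to think about how this culture was chosen. Keeping the most fluorescent callus selected for very high expression. That could put a trace of working exporter on the cell surface, replacing the mutant's secretory loss with direct loss. The chromatograph sees the same phosphate either way, and neither healthy growth nor Golgi spots exclude it.

What I most need is the same fusion under its native promoter, in two or more independent mutant cultures. I will check by RT-qPCR that expression is near parental levels, then perfuse them alongside the parent, the mutant and the bright culture. For each, I will divide cumulative outflow phosphate by that amount plus the phosphate remaining in the cells. Parental values in the new cultures would mean the tag can stay.

The bright culture then becomes its own question about excess protein. Surface export is only a likely explanation, so I will look for a dim YFP rim against an outline stain and check that nitrate release is unchanged.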